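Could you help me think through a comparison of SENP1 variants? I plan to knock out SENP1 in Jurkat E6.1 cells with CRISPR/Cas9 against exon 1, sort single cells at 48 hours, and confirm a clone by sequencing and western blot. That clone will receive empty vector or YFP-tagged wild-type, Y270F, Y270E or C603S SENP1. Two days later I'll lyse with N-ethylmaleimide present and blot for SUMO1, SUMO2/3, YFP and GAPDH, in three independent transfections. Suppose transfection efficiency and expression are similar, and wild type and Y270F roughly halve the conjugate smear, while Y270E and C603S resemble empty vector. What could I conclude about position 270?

Transient rescue followed by a whole-lysate blot is most at home in readily transfected lines such as HEK293T. It relies on enough healthy cells expressing the construct to shift the population's conjugate pool. Jurkat cells are harder to transfect, and untransfected cells would dilute any rescue. Yet halving the smear implies that cells contributing at least roughly half the signal were reached. With similar efficiency and expression, and no reduction by catalytically dead C603S, the assay has the range it needs and reports SENP1 protease function.

The knockout clone might also have altered SENP2 or T cell receptor signalling proteins, shifting its baseline SUMOylation. However, every construct enters that same background. To explain the pattern, such a change would have to disable Y270E selectively while sparing wild type and Y270F, which is unlikely. It could affect the size of the rescue, but should not change the ranking.

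The remaining risk lies in equating glutamate with phosphotyrosine. Glutamate adds negative charge but also removes the aromatic ring, and it differs from phosphotyrosine in size and charge. Because residue 270 lies in the N-terminal regulatory region, outside the catalytic domain, the substitution could act through localisation, substrate engagement or conformation. This limits the mechanistic claim without weakening the comparison itself.

The result would support the conclusion that position 270 matters for SENP1 function in these cells. The tyrosine hydroxyl, and hence phosphorylation there, is not required for bulk deSUMOylation under these conditions, whereas glutamate reduces activity to the level of the catalytic mutant within the blot's resolution. That is consistent with inhibitory phosphorylation at Y270, and the similarity of wild type and Y270F would be expected if little of the protein is phosphorylated in unstimulated cells. Claiming that regulation outright would additionally require detecting Y270 phosphorylation and linking it to reduced activity.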